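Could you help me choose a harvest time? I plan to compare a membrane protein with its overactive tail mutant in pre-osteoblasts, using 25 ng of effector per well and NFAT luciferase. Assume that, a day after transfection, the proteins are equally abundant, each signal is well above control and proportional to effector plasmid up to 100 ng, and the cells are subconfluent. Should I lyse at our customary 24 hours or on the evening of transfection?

Ranking two overexpressed activators does make me pause, because an abundance of protein can flatten real differences. In reporter assays like yours, variants that differ about threefold early on can look identical the next day, probably because the stronger one reaches a ceiling and the weaker one joins it there.

That requires a response with no room left to grow. Both of yours keep rising in proportion up to four times your intended dose, in these cells and at that hour, so there is no ceiling to squeeze the ratio.

Lyse at 24 hours with 25 ng as planned. Divide each signal by the neutral control, then divide mutant induction by wild-type induction, and report the result with its time and dose.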